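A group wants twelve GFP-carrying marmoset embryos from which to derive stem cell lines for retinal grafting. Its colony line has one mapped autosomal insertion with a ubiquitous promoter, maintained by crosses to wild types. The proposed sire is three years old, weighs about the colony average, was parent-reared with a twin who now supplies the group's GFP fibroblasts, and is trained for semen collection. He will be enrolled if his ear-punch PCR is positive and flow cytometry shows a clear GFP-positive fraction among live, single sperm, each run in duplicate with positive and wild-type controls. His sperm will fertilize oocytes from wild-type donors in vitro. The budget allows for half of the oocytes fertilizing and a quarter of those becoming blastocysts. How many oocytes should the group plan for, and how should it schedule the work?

A hemizygous sire should transmit the insertion to half his embryos. With half the oocytes fertilizing and a quarter of those becoming blastocysts, one oocyte in sixteen yields a carrier, so 192 give twelve on average. That number reaches the target only slightly more than half the time, whereas about 265 give roughly a 90% chance.

Silencing and segregation of multiple copies are minor concerns with an established, single mapped insertion, and the male's age, weight and training raise no doubts about semen supply. The weaker assumption is that he is hemizygous at all. Marmoset twins share a placental circulation and routinely exchange blood-forming cells, and his twin is evidently a carrier. A genetically wild-type male could therefore give a positive ear PCR through his twin's leukocytes. Germ cells may also be exchanged, although how often is uncertain, so a clear fluorescent sperm fraction could represent a minority of twin-derived cells. Nor does that fraction measure transmission directly, because developing sperm share cytoplasm and later discard most of it. Duplicates and controls would resolve neither ambiguity.

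Oocytes are the scarce resource, and the requirement rises steeply as the carrier share falls. If only a tenth of his sperm carried the insertion, he could pass both tests while twelve embryos required about 960 oocytes.

The group should provisionally plan for 265 oocytes, but stimulate no donors until digital PCR on purified sperm has measured the insertion against a single-copy autosomal reference. A result near 0.5 copies per haploid genome justifies proceeding, while a substantially lower one calls for another sire who meets that standard. Collections can then run in successive rounds as donor cycles allow, with derivation begun as blastocysts appear and collection ending once twelve carriers are in hand.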